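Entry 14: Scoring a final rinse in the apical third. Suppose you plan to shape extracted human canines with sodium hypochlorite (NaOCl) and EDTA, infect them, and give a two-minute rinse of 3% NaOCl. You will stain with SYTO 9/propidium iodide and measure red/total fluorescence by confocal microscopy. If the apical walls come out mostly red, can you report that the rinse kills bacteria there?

Not from color alone. Root dentin prepared with NaOCl and EDTA stains red even without bacteria, which raises red/total fluorescence.

Change the preparation to saline between files, sonically activated 17% EDTA, and an ultrapure water rinse. Your NaOCl test rinse also brings background, so give it to uninfected canines too, staining and imaging them identically. There are no standard criteria for separating the signals, but first try estimating background from these controls and excluding it. Score apical killing from the remaining bacterial signal, and culture apical dentin wherever the two stay inseparable.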